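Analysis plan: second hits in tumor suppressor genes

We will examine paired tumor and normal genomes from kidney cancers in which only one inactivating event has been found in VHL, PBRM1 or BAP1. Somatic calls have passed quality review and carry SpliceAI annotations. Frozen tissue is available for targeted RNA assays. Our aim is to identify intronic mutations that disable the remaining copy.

Such calls arise as tumors accumulate mutations, occasionally at branchpoints. SpliceAI may score these modestly or at zero, so loosening its threshold cannot capture them all. We will independently select substitutions and deletions overlapping experimental or predicted branchpoints or their two upstream bases, prioritizing whole-motif deletions and branchpoint or −2 changes. We will also flag acceptor dinucleotides created between branchpoint and natural acceptor. Both classes will receive reserved assays whatever their SpliceAI scores. Because these criteria derive from inherited disease, we will verify candidates against matched normal RNA.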